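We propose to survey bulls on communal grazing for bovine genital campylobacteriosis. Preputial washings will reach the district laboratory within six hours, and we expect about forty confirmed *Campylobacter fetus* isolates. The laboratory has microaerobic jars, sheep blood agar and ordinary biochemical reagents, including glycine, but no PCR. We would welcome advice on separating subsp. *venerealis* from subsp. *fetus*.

The method you will find in most manuals makes this decision at one fixed boundary: an isolate counts as *venerealis* only if 1% glycine stops it growing. A definition drawn from typical specimens tends to exclude the atypical ones, and nobody examines them again. In malaria research, the protein that sticks infected red cells to uninfected ones can be overlooked by insisting that its transcript be absent from non-sticking parasites, which may in fact make a little.

Your equivalent of that faint transcript is a little glycine tolerance. Subsp. *venerealis* can withstand up to 1.1%, which probably explains some of its misidentification. Biovar intermedius is especially easy to miss, since its H2S and selenite reactions also match subsp. *fetus*. The survey could therefore understate a notifiable disease.

Please do not accept growth at 1% as establishing subsp. *fetus*. Require growth above 1.1%. A reasonable, though unvalidated, series is 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, inoculated in duplicate from a McFarland 1 suspension and incubated microaerobically for three days at 36–37°C. Verify the cutoff with genetically typed *fetus*, classical *venerealis* and intermedius controls. Add H2S and selenite tests to distinguish the biovars, and budget for outside genetic confirmation of presumptive *venerealis*.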